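An immunologist would naturally assume that cells which stimulate T cells normally have a normal supply of MHC-I, the molecule that displays peptides. Yet chloroquine can lower that supply while responses to added peptide hold steady. Abundant peptide probably drives the T cells to their limit even with fewer molecules displaying it.

A shellfish biologist might equally assume that a filter has removed little virus if the filtrate kills injected oysters as readily as before. It may have removed most of it, with the remainder probably still sufficient for maximal mortality. Both assays appear to work on a plateau, where large changes in input barely register.

**Worked case**

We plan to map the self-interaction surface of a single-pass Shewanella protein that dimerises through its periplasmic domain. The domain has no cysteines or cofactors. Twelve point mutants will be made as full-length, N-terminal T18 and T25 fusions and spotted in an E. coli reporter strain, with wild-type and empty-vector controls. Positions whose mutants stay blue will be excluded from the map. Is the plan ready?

The plan treats an undiminished response as proof of undiminished binding, which fails on a plateau. Dimerisation corresponds to MHC-I supply or viral dose, and colour to T cell response or mortality. Real contact residues could therefore be left off the map.

Full-length fusions do mask defects in E. coli MreC, perhaps through concentration in the membrane or bridging by host proteins. For this protein, masking is a suspicion. The parallels suggest simply reducing the input, but that might leave any bridging in place, and the remedy known from MreC is relocation.

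Revise the plan so that the primary construct is the complete periplasmic region, expressed in the cytoplasm without tail, helix or signal peptide. Place the tags where the anchor was, and mutate both fusions. Keep the full-length set, since masking should appear as mutants that lose colour only when unanchored, and immunoblot those to exclude degradation. If the wild-type domain gives no signal, compare the mutants by crosslinking full-length protein instead.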